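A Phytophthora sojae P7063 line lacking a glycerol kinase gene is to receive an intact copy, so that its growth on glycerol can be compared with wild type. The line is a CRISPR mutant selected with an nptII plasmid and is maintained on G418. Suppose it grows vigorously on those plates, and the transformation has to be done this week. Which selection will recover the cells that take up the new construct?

Start from what makes selection informative. A drug reveals transformants only if it stops the recipient while allowing cells with new DNA to grow. Let N be the number of protoplasts able to regenerate, f the fraction transformed, and s the fraction of untransformed cells that survive the drug. The plate then holds roughly Nf true transformants and N(1 − f)s background colonies. Because f is small, s must be close to zero.

An earlier encounter with nptII doesn't always prevent that. P. sojae knock-outs subcultured without G418 often lose resistance, though PCR still finds the gene. In an Avr1b-1 knock-out of P7063, a recipient with no resistance and no detectable transcript gives no background, and fresh nptII can be used. In such a case, switching markers on the strength of PCR alone is unnecessary.

This line, however, lives on G418 and thrives there. Its s is high, so the drug cannot tell new transformants from the recipient, and adding more nptII won't change that. Withdrawing the drug offers no dependable date for a sensitive line, and the work is due now. The usual change of marker is correct, and the steps follow.

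1. Choose a second marker that works in P7063, with a drug that stops this recipient. Hygromycin B seems not to qualify, as P. sojae can grow in its presence.
2. Put synonymous changes into the glycerol kinase gene at the original guide sites, since Cas9 and the guide may persist.
3. Introduce the construct and the new marker by PEG-mediated protoplast transformation, and select with the new drug.
4. Handle a portion of the batch without plasmid and plate it on that drug, to check that s is near zero.
5. Purify the resistant colonies, genotype them for the intended change, and confirm expression of the restored gene.

Run this week's transformation with the second marker.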